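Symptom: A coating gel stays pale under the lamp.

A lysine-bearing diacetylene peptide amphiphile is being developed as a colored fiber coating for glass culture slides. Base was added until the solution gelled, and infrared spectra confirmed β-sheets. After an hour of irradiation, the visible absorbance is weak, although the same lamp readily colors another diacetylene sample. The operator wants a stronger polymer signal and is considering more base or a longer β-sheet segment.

Go back to fresh, ungelled solution and select the pH by how much polymer forms. Adding base removes charge from lysines, much as acid does from glutamates. This promotes assembly, but it may pack the diacetylenes in a geometry that reacts poorly. A longer β-sheet segment can also suppress the reaction, so both proposed fixes could make matters worse.

Set up roughly 5 mM samples in water without extra salt at pH 5, 7 and 9, along with the current gel condition. Under identical illumination, take spectra at intervals from 30 seconds to 60 minutes. Use absorbance integrated over 400 to 700 nm as a relative score, and search more finely near the top scorer. Strong absorbance at 640 nm relative to 530 nm indicates well-ordered chains. Keep any condition that scores well, even if it pours like water.

If every sample stays pale, try variants with one more and one fewer charged residue, since a single residue can change the signal twofold or more.

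A liquid at pH 7 is the usual first choice for acidic peptides, but that guidance rests on little evidence, and the packing explanation is unproven. A cationic peptide may have a different optimum, so follow your own spectra.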